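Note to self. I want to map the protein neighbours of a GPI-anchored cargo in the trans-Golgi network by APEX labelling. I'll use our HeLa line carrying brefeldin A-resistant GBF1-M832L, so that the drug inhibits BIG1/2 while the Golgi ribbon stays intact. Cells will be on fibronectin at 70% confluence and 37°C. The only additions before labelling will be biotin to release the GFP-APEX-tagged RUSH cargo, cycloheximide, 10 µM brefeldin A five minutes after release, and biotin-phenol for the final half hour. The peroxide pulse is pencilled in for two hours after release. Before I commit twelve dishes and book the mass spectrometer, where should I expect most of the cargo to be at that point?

The cargo starts in the ER, and brefeldin A arrives five minutes after release, before most of it can reach the Golgi. With resistant GBF1 maintaining COPI traffic, I expect ER export and passage through the stack to continue. At 37°C, much of the wave should reach the Golgi within fifteen to thirty minutes and normally reach the surface by about an hour.

The question is how much inhibiting BIG1/2 slows that last step. It should impair ARF-dependent recruitment of adaptors such as AP-1 and may tubulate the TGN and endosomes. However, a GPI-anchored protein has no cytoplasmic tail to bind those adaptors, and its exit depends substantially on lipid partitioning and other carriers. An intact ribbon gives me no reason to assume that exit is closed.

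If cargo reaches the TGN at around thirty minutes and leaves with a half-time of fifteen to twenty, the remaining ninety minutes would leave only a few percent behind. Even a twofold slowdown leaves about a fifth. Retaining a majority requires roughly a fivefold slowdown or more, which I cannot justify from this mechanism.

Cycloheximide should not stop existing transport machinery within two hours, and it prevents new cargo from replenishing the Golgi. Biotin-phenol comes too late to hold the wave back. Endocytosis will return some cargo to perinuclear compartments that could resemble the TGN, but recycling should keep that a minority. Since peroxide labels wherever APEX sits during the pulse, earlier TGN neighbours would not be recorded.

I expect most of the cargo to be at the plasma membrane at two hours, with some in endosomes, and I am fairly confident of that. I will plan the pulse for about thirty-five minutes after release, moving biotin-phenol forward accordingly. Before committing twelve dishes, I will run one imaging time course under these drug conditions, with TGN46 and surface GFP staining, to confirm that timing.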